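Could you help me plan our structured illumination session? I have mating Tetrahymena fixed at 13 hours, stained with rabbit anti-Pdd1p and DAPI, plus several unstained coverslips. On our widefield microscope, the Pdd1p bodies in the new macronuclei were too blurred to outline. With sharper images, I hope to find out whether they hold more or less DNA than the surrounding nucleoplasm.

Ordinarily you would compare DAPI intensities, but these bodies look DAPI-dim despite probably concentrating DNA, and better resolution cannot fix that. They stain intensely with an anti-DNA antibody, so label your spare coverslips with mouse anti-double-stranded DNA, rabbit anti-Pdd1p and DAPI. Outline bodies using Pdd1p, subtract background, and divide mean body intensity by mean nucleoplasm intensity. Expect above 1 for the antibody and below 1 for DAPI, and report both as relative staining. Add FISH for a repeated eliminated element as support. The cause is unknown, so another dye could mislead you too.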